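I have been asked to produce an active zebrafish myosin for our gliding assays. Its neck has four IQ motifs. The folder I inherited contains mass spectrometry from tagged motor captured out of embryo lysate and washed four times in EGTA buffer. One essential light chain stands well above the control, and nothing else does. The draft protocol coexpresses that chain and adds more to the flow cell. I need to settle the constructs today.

That list only tells me what survived washing. Calmodulin could fill most of this neck, even in EGTA, and still wash away. I'll run parallel pulldowns in 1 mM calcium and 1 mM EGTA against an IQ deletion, and coexpress calmodulin regardless. Then I'll titrate calmodulin (0–10 µM) and the essential chain into EGTA gliding assays, separately and together. Rescue by calmodulin would suggest vacant sites. If extra essential chain undermines that rescue, it probably competes for them, so I'll supply it only by coexpression and keep calmodulin saturating.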